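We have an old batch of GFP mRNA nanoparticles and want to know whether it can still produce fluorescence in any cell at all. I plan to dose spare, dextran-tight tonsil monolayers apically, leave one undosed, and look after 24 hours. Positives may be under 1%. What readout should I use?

Rare positives on an insert raise the matter of location, since signal from beside a compartment is easily assigned to it. Cargo in unpelleted vesicles, for instance, gets mistaken for free cytosolic protein. On inserts, unpolarized cells lying above the sheet can likewise inflate apparent delivery to polarized cells.

But that only misleads when the claim concerns which cells were reached. Yours concerns any cell at all. Some of your positives may well be on top, and they would demonstrate working particles just as convincingly.

Use ordinary widefield fluorescence, with identical settings for dosed and undosed inserts. Cells clearly brighter than the control mean that the batch retains some activity.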